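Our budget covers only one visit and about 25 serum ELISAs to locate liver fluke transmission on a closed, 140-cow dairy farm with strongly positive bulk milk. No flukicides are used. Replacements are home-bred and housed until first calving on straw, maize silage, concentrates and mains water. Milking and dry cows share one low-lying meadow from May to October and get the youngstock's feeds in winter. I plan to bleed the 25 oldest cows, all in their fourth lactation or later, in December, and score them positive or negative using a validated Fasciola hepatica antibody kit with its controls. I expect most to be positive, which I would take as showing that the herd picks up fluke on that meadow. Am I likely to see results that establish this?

I need to work out whether these cows are likely to be positive, and whether positives could point anywhere except the meadow.

Strongly positive bulk milk suggests that a substantial share of the milkers have antibodies. Cows in their fourth lactation have had roughly three or more grazing seasons, without treatment, and cattle develop little protection against reinfection. Antibodies appear within about two to six weeks, so December is late enough to catch even most October infections. I therefore expect a majority of positives. Even at 95% specificity, I would get only about one false positive among 25 uninfected animals, which could not explain that result.

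Old cows worry me because antibodies do not say where infection happened, and a long life can include other farms or pastures. Here, though, the herd is closed, replacements are home-bred, and heifers stay indoors until calving. Dry cows use the same meadow as milkers. However old the cow, that meadow is the only ground she has grazed, and any colostral antibodies disappeared years ago.

Could they be infected indoors? Cysts reach cattle on wet vegetation or in water from snail habitat. Fresh grass or hay could carry them inside, but neither is fed. Straw, maize silage, concentrates and mains water offer no credible route to widespread infection. Bleeding housed heifers would spend scarce tests on an explanation that the life cycle already makes remote.

That leaves timing. Flukes can survive in cattle for a year or two, and antibodies linger for months after clearance, so I cannot date an individual infection to last summer. First-lactation cows would date it better, but the aim is to locate transmission, and an infection from an earlier summer still came from the same meadow. A source that vanished many years ago would also fit poorly with strongly positive bulk milk today, given fluke deaths and herd turnover. Choosing the oldest cows could bias a prevalence estimate, but none is being claimed.

I expect mostly positive results, and with this management history they would establish beyond reasonable doubt that the herd acquires fluke on that meadow. I would bleed the 25 oldest cows in December as planned.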